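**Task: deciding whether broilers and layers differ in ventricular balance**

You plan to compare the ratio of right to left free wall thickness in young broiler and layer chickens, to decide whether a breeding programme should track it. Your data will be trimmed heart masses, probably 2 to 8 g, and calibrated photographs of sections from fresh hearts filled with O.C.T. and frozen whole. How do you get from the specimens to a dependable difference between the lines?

**Where trouble can enter.** The ratio needs a measurable right wall. Filling the ventricles with one predicted stroke volume, the apparently physiological choice, can rupture that wall at freezing. No later calculation restores it, so settle the fill before processing study birds.

**Preparation**

1. Rinse each heart in 0.9% NaCl. Arrest it in diastole in cold 40 mM NaCl, 100 mM KCl, 2 mM CaCl₂, 1.8 mM K₂HPO₄ and 10.1 mM Na₂HPO₄, pH 7.4.
2. No later than six hours after death, cut away the outflow tract, atria and fat. Blot, and record mass M to 0.01 g.
3. Compute stroke volume in millilitres as 0.175 × M^1.05, and **inject half of it into each ventricle**. That means about 0.18 mL at 2 g and 0.78 mL at 8 g.
4. Set the heart straight on its long axis, to prevent oblique cuts, and freeze it.
5. Section transversely every 500 micrometres, taking calibrated photographs on the specimen holder.

**Checking the fill.** The half fill has yet to be confirmed for growing commercial birds, so take a few spares from each line through those steps first, inspecting the right wall before step 4 and after step 5.

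- If it is already torn before freezing, inject less and look for dissection injury.
- If it tears only later, start by reducing the medium.
- If the cavities collapse, exclude leaks before raising the volume.
- If walls are whole and cavities clear, hold that fraction for both lines.
- If you have no spares, use the half fill for every heart.

**Measurement and comparison**

6. Moving toward the apex, choose the final two consecutive sections in which the right atrioventricular valve is visible.
7. In each, average ten measurements spread along each free wall.
8. To compare individual walls across heart sizes, divide by the equivalent diameter, 2 × √(A/π), where A is total section area. This factor cancels in the right-to-left ratio.
9. Average the two sections' ratios for each bird, and base the breeding decision on the difference between lines and its confidence interval.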